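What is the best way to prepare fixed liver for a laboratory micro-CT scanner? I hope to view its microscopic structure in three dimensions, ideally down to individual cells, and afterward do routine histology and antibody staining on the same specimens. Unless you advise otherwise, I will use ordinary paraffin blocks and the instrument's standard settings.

Unoptimized settings will show only coarse architecture. On inspection, unstained liver that is fixed and freeze-dried also shows sinusoids and some nuclei, and it still gives good histology and immunostaining. However, findings are mixed across labs, and optimized paraffin imaging can reach nuclei too.

First compare a stained section with a narrow wax core, scanned for hours to days with drift correction and phase retrieval. Keep paraffin if that suffices. Otherwise, freeze-dry a neighboring piece, tentatively expecting about 30% of its volume to remain, and adopt drying if the added detail justifies the shrinkage.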